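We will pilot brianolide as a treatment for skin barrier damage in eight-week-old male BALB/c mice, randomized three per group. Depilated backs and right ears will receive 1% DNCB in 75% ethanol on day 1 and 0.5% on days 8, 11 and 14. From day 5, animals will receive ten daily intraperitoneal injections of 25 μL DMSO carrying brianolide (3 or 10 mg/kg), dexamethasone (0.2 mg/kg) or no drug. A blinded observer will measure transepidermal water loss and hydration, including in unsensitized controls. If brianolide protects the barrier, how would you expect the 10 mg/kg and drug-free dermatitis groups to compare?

Repeated DNCB exposure inflames the skin and disrupts the stratum corneum, so water escapes faster and the surface holds less moisture. The drug-free dermatitis group should therefore show higher transepidermal water loss and lower hydration than unsensitized mice.

Daily DMSO deserves a quick calculation. In a mouse of roughly 25 g, 25 μL is about 1 mL/kg, or 1.1 g/kg, several-fold or more below acutely lethal doses. It may cause some peritoneal irritation, but ten such injections are unlikely to affect the skin much compared with DNCB. The drug-free group also receives the same volume on the same schedule, so solvent effects would not account for a difference between the groups.

If brianolide protects the barrier, the 10 mg/kg group should have lower water loss and higher hydration than the drug-free dermatitis group, most clearly after the later challenges. With three mice per group the size of the benefit will be imprecise, but both measures should move toward unsensitized values, probably without fully reaching them.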